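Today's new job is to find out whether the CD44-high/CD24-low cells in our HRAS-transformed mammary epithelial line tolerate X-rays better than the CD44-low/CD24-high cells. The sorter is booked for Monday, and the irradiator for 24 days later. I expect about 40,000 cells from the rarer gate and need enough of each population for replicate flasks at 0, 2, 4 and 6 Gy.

Those 24 days worry me most. Mammosphere medium sounds protective, yet on ordinary plastic it lets stem-like cells make CD24-high epithelial offspring inside two weeks, and the non-stem fraction does not survive. I would be irradiating a mixture with no comparator.

After sorting to better than 99.5%, I'll keep both populations adherent in 1:1 DMEM:F12 containing 10% foetal calf serum, EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). My wait fits within the month or so that this can hold them. Their growth rates will dictate splitting.

Every week, and on irradiation day, I'll run CD44/CD24 beside the parental line. I also want the stem-like cells to look mesenchymal, with vimentin and without cytokeratin 14. Spare cells will go into ultralow-attachment 96-well plates at 5,000 per well for a week, then be dissociated and reseeded to confirm that only this fraction renews spheres.

Not every lab sees such stability, so I'll review viability, markers and appearance at day 14 before confirming the irradiator slot.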